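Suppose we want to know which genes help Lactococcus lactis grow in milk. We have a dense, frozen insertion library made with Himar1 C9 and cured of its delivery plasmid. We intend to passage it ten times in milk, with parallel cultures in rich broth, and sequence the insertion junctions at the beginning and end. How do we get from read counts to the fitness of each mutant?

Measure each mutant's change in frequency against the total expansion of its population, using the library as it stands. The calculation follows from how the reads arise.

1. Establish what the cells carry. Ten passages would deserve thought if C9 and its transposon were still on a replicating plasmid, a combination that makes transformants of one Chlamydia strain, and possibly others, die out. This library has been cured, so the transposase gene is gone and each insertion is fixed. Rebuilding with the gentler E137K enzyme would gain nothing.
2. Relate reads to cells. A fixed insertion marks one lineage, so its fraction of mapped reads, f, estimates its fraction of the population. Among N cells, about fN belong to that mutant.
3. Find the population's expansion. Take viable counts at the start and end of each passage, and multiply the ten fold increases together to obtain D. Transfer enough cells each time that rare lineages are seldom lost by chance.
4. Find the mutant's expansion. If its frequency moves from f0 to f1, it has multiplied by D × f1/f0. All the other cells together have multiplied by D × (1 − f1)/(1 − f0).
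5. Convert expansion to relative growth rate. The number of doublings is proportional to the logarithm of expansion, which gives W = ln[D × f1/f0] / ln[D × (1 − f1)/(1 − f0)]. A neutral insertion has W near one.
6. Combine the estimates. Exclude sites with very few starting reads, report lineages that vanish as below detection, and summarise independent insertions within each gene. Use replicate cultures to estimate uncertainty.
7. Compare the media. A gene whose disruption lowers W in milk more than in broth is a candidate for a milk-specific requirement.

Thaw the existing C9 library, save a starting sample, and begin the ten passages.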